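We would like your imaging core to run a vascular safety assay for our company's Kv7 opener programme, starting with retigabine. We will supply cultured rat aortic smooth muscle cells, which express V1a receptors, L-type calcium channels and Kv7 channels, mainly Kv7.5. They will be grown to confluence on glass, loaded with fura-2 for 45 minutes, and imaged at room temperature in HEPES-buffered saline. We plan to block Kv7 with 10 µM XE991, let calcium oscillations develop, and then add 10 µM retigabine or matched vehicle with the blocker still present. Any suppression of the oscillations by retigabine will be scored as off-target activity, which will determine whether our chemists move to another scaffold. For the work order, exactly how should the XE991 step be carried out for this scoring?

The scoring holds only if Kv7 channels stay blocked after retigabine is added. Otherwise, on-target opening could hyperpolarise the cells, stop the oscillations and wrongly condemn the scaffold.

Concentration is the first concern. XE991 blocks most Kv7 subtypes at around 1 to 5 µM, but Kv7.5 is much less sensitive, with a half-blocking concentration of roughly 60 µM, although results differ between labs on how much Kv7.5 current survives XE991 for retigabine to enhance. Assuming simple binding, 10 µM blocks 10/(10 + 60), or about 14%. Native channels may be more sensitive, particularly as heteromers with Kv7.4, but even an assumed 5 µM gives 10/(10 + 5), or 67%. Either way, a substantial pool remains for retigabine, which is active at 10 µM and can increase Kv7.5 current severalfold.

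The appearance of oscillations would not prove complete block, since losing a little potassium conductance can bring these cells to threshold. Matched vehicle controls for rundown and solvent, but not for residual channels. Longer incubation or depolarisation could help, because XE991 favours activated channels, but neither guarantees full block of a weakly sensitive subtype.

Raising XE991 to 100 µM is also unreliable. Block would range from 100/160, about 63%, to 100/105, about 95%, while inhibition of other potassium channels would become more likely. No XE991 protocol can therefore be specified in advance that makes suppression alone proof of off-target activity.

The work order should replace XE991 as the scoring condition with about 60 mM potassium, substituted for sodium. Assuming 140 mM inside, the potassium equilibrium potential becomes 59 × log(60/140), about −22 mV, so opening Kv7 cannot hyperpolarise the cells enough to close L-type channels. Once the calcium plateau is established, add 10 µM retigabine or matched vehicle and compare the same time windows. Include nifedipine as a positive control. Suppression would then indicate action outside Kv7, most plausibly on L-type channels, although a negative result would not clear targets specific to oscillations.

Retigabine would probably suppress the oscillations in the original design through Kv7 itself. Confidence is high that this result would be ambiguous, and it should not prompt a scaffold change.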